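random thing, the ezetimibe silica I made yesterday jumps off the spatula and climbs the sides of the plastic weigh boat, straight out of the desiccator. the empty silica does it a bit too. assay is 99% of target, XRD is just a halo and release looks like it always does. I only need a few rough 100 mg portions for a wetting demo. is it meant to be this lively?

Yes, that's normal, and it's just static. Silica is light and insulating, and straight out of the desiccator it has very little surface moisture to carry charge away. A plastic boat makes it worse. The empty carrier does it too, and your assay, XRD and release all say the batch is fine.

Swap the boat for an aluminium pan, or weigh straight into the glass vials you'll use for the demo, with a metal spatula. If there's an ioniser or antistatic gun around, give the powder and container a quick pass. Nitrile gloves can add charge, so hold the pan with metal tweezers and avoid rubbing or shaking the vial.

If it's still jumpy, leave just the amount you need loosely covered on the bench for 10 to 15 minutes. That little moisture won't matter for a demo the same day, but keep the stock capped in the desiccator, since prolonged humidity can encourage crystallisation.

For rough 100 mg portions, a few milligrams either way is fine, so weigh one and match the rest by eye. Use a weighing enclosure if you have one, as it's still fine drug dust, and pick up strays with a damp wipe.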